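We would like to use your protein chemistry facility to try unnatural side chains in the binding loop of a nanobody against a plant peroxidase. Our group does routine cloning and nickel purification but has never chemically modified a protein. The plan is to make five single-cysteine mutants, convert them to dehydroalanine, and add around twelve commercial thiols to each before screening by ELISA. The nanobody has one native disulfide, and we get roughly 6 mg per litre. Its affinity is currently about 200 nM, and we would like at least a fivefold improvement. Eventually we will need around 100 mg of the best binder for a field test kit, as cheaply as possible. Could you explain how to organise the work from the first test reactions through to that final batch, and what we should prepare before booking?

Start with one mutant and two or three thiols before attempting all sixty combinations. Run ordinary saturation mutagenesis alongside, because a fivefold gain is uncertain and a natural substitution would be much cheaper to manufacture.

Before booking, prepare 3 to 5 mg of each mutant, parent protein as a control, and an ELISA that reproduces the parent's binding curve. Confirm intact LC-MS access and order the thiols and DBHDA, the usual elimination reagent.

For the pilot, uncap the added cysteine by mild reduction, desalt, and treat 1 mg/mL protein with roughly 50 to 150 equivalents of DBHDA (500 if needed) at pH 8 and 37°C for a few hours. Look for a 34 Da loss, desalt, then add 10 to 100 mM thiol and follow by LC-MS. The main risk is opening the native disulfide, so check that identically treated parent keeps its mass and binding.

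Next, convert each mutant in bulk and split it between thiols. Desalt and screen dilution series at matched concentrations, using alkaline phosphatase detection because your target may turn over HRP substrates. Confirm hits by BLI or SPR on fresh preparations, since each is usually a mixture of two epimers.

Encoding a hit's nearest natural residue to save money, such as lysine for cysteamine, may lose the gain, which could depend on the D epimer or an altered loop shape. Plan on making the final batch chemically unless the encoded version matches the hit side by side.

For 100 mg, budget about 35 litres at 50% recovery, so improve expression and trial a 10 mg batch first. Recheck each batch's binding, since mass cannot reveal the epimer ratio. If gains fall short, try yeast display, or a tandem nanobody if the target is multivalent or immobilised.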